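Fucosidase digestion is meant to show which sugar chains carry fucose. Enzyme from bovine kidney can make fucose-free chains score as positive, probably because a contaminating enzyme clips a different sugar. The named enzyme gets the credit.

Empty plasmid is meant to be a negative control, yet kit-purified DNA can slow mouse tumours. Detergent extraction largely removes the effect without changing the sequence, so a bacterial contaminant is probably responsible. In both cases, the preparation does more than its named ingredient explains.

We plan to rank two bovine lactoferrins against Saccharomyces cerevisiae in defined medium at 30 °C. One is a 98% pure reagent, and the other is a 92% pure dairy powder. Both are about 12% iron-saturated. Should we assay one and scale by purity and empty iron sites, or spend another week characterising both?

Scaling assumes that only the named ingredient acts. Here the counterpart of the stray enzyme or bacterial residue is probably lactoferrin fragments, some far more antifungal than their parent. Calculation would predict a tie, yet intact protein can remain about 16-fold weaker than fragment-rich powder, even when stripped of more iron. The powder's activity can survive dialysis and vanish with iron loading, but neither excludes fragments. Since their activity may be wanted, measure them instead of removing them, and characterise both products.

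1. Run SDS-PAGE at 2 and 100 μg per lane, confirming fragments by MALDI-TOF.
2. Prepare untreated, iron-depleted and iron-loaded portions of each, then remeasure protein and iron.
3. Assay all six together, up to 1,024 μg/ml.
4. Compare within products for the iron effect, and between depleted portions for the source effect.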